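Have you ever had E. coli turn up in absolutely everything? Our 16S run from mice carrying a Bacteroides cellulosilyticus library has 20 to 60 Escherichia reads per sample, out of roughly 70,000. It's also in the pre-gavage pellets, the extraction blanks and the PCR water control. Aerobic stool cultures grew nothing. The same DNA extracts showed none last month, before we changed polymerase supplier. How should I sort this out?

This is a well-known reagent problem, and your new polymerase is almost certainly the source. Most polymerases are produced in E. coli and carry traces of its DNA, in amounts that vary by supplier and lot. Reads in the PCR water place the source at or after PCR setup, and the same extracts were clean last month. Live E. coli would also reach high numbers in these mice and grow readily on your aerobic plates, so nothing here suggests that the animals are contaminated.

To confirm it, run the old and new polymerases side by side on several water controls and a few extracts, keeping the primers and water the same. Use an Escherichia-targeted 16S qPCR or sequence the products, since this much may not show on a gel. The signal should follow the new enzyme. If it appears with both, replace the water and primer aliquots. If both are clean, ask the sequencing service whether E. coli-rich libraries shared your run, because index misassignment can also leave a thin scatter everywhere. Unique dual indexes largely fix that.

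You don't need to repeat the run. At about 0.03 to 0.09% of reads, this won't change your conclusions. Remove the specific Escherichia sequence variants found in the controls and report that in your methods. Avoid deleting everything that appears in the blanks, as a little B. cellulosilyticus often spills into them from real samples. Barcode counts from the library should be unaffected, since those primers target the transposon.

For future runs, go back to the old enzyme or buy one certified low in bacterial DNA. If you have to use up the new stock, keep it for barcode PCRs, or treat the mix with a heat-labile double-strand-specific DNase and inactivate it before adding template. Record lot numbers and try each new lot on water first. Meanwhile, carry on with the experiment, and revisit the mice only if their Escherichia reads climb well above this background or the stool cultures start growing.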